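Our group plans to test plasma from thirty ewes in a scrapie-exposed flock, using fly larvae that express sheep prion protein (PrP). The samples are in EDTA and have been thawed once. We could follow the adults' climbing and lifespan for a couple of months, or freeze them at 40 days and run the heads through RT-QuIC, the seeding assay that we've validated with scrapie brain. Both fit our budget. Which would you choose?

Ask what that validation covered. It tied a convenient signal to infection with one rich tissue. A body fluid may carry far less agent, or agent that behaves otherwise, and the tie can break without any control failing.

With deer blood, for reasons still unsettled, PrP flies sicken while their heads remain seeding-negative. Findings for scrapie plasma are similar, though they rest on few donors. I would expect the freezer route to make your flock look healthier than it is.

Choose climbing and lifespan, since brain's ability to produce seeding as well as illness can't be assumed for plasma. First check your line with plasma from several confirmed cases and uninfected sheep, all in EDTA and thawed once. Don't substitute brain-spiked plasma. The cases should speed climbing decline in PrP flies but not in non-PrP flies with the same driver. Use those results to fix a minimum slope difference and follow-up period, and test the rule on a separate blinded panel. Then apply it to the ewes, with shortened survival as support, and confirm each positive independently in donor material.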